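The job of a pacemaker reporter is to show which cells set the beat of a zebrafish heart. But the fgf13a reporter also labels the heart's outer covering. In fish lacking both nr2f1a and isl1, those cells gather on and inside the atrial wall. You see more green, and infer more pacemaker, when that tissue is actually missing.

Now take worms. People use the rab-3 promoter to restrict gene silencing to neurons, but it can turn on in the intestine of older adults. If lifespan changes, either tissue could be responsible. Notice that both labels do mark their intended cells. They simply mark others as well.

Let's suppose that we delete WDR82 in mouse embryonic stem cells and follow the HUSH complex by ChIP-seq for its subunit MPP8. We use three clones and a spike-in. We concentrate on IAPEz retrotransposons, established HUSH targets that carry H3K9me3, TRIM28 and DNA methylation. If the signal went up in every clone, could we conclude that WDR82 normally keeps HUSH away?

Ask yourselves what connects the thing measured to the thing named. It is a single label, trusted in a new state. Whenever a label has two sources, growth in one can outweigh collapse in the other. MPP8 is our green fluorescence, HUSH is our pacemaker, and TRIM28 complexes are the covering cells. In this knockout, HUSH really falls at IAPEz while MPP8 rises, so our conclusion would be backwards. The clones and spike-in would establish only that MPP8 changed.

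MPP8 binds chromatin independently of HUSH, and unlike the heart's layers, its two pools can't be told apart by position. So tag endogenous TASOR, the defining subunit, and profile it in both control and knockout. Then sort the MPP8 changes by whether TRIM28 is present. Until you have those data, report increased MPP8 binding and leave HUSH occupancy at these elements unresolved.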